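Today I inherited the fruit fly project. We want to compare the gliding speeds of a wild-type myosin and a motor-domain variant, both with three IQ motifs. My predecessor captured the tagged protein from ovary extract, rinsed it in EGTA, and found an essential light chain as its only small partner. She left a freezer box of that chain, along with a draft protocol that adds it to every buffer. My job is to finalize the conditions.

My worry is that I could end up comparing two motors with incomplete necks. Her result tells me which chain survives rinsing. Calmodulin might normally hold two of the three positions, even without calcium, and have gone down the drain.

I will repeat the capture in 1 mM calcium next to 1 mM EGTA, using neckless myosin as background. Even if calmodulin appears in neither, I will express it with the heavy and essential chains and include it during purification.

The deciding test is three gliding series in EGTA: calmodulin from 0 to 10 µM, essential chain alone, and the two mixed. A rise with calmodulin would point to empty sites. A lower speed in the mixture would suggest that the freezer stock competes for them, making the draft protocol harmful. I would then rely on coexpression for the essential chain and compare both motors on the calmodulin plateau, still without calcium.

I don't know that this fly myosin behaves that way. If its sites prove full and the titrations are flat, I will omit both supplements.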